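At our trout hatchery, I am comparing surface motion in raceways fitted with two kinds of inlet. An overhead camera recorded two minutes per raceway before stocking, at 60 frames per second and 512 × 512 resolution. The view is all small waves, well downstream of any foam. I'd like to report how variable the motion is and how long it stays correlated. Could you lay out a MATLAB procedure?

The most important choice is to match a large area of waves at once. Small patches seem natural on a surface that bends, yet Kanade-Lucas-Tomasi tracking can make big spurious steps even at its usual 31 × 31 size. The likely cause is confusion between similar, changing waves, with coarse pyramid levels offering more distant candidates. An inlet could then appear to produce erratic motion merely because its waves are harder to follow.

First, create `vision.PointTracker` with `BlockSize` set to `[129 129]` and `NumPyramidLevels` set to `1`. It will run more slowly, but it pools many waves and searches close to the previous position.

Second, set `MaxBidirectionalError` to `8`. Water rarely tracks back to precisely where it started, so a quarter-pixel limit could cost you most of the data.

Third, run `detectMinEigenFeatures` on the central frame of a 65-frame stretch and track outward to both ends. Starting centrally captures more short-lived features. Use many stretches per recording and collect the complete paths.

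Fourth, try a brief excerpt from each inlet at widths of 31, 65 and 129. The suggested settings were chosen qualitatively from little footage, and their benefit has not been quantified. Draw the paths on the video, search for lone velocity spikes and record what proportion survive. A narrower window is acceptable only if it jumps no more often. Add another level only when the tracker falls behind real waves. Success on a rigidly shifted test image would not prove accuracy here.

Fifth, form velocities as x(t+1) − x(t) and remove the mean of all paths in that recording before computing variance and autocorrelation. Centring each path separately would introduce negative correlation at long lags.

Finally, report the results as image motion, which need not equal the current. Explain that wide windows smooth small features, overlapping windows are not independent replicates, and excluding lost paths tends to understate variability.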